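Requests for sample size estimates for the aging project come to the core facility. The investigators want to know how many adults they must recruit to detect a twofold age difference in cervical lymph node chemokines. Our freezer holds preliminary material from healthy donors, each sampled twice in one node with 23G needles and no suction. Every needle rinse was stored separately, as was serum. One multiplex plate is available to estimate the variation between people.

1. Estimate variance from each donor's second-pass first flush. First passes may look cleaner, but their poorer, erratic recovery can inflate the variance and hence the recruitment target.
2. Leave later flushes out, because pooling dilutes the protein.
3. Keep reddish samples and run matched serum at 1:100, roughly the flush dilution. Proteins detected only in the aspirate, under the same threshold, are hard to explain by blood carryover.
4. Compare abundance and between-donor agreement for both first flushes in a few donors, since this preference rests on little evidence.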